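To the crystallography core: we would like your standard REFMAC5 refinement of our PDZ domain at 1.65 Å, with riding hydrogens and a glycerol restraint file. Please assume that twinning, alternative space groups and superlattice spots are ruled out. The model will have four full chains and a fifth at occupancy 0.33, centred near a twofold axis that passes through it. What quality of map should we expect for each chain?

The four full chains should look normal. The fifth differs because symmetry puts a second version of it in the same place. When a signal is pooled from arrangements that exclude each other, each is diluted and all are superimposed. You will see about a third of the usual density, tangled with the mate's at any contour, and could easily misplace side chains and waters.

We suggest rebuilding it in a working cell three times larger. We would triple an axis, for example a, where one orientation, the other and a gap fit your symmetry without clashes. Your ordered chains would each appear three times and the fifth once, all at unit occupancy. We would reindex as (3h, k, l) and extend your free-R flags, otherwise unchanged, to the unobserved reflections. REFMAC5 fills those from the model, giving separate molecules. There, 1.5σ corresponds to about 0.5σ in your cell.

Expect one-third completeness and a flattering fit, since no observations are added. Each round we will validate geometry, regenerate identical translated chains and refine with NCS restraints. For deposition you will receive the model collapsed to the measured cell, with the fifth chain and its solvent at 0.33, refined once against your original data.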